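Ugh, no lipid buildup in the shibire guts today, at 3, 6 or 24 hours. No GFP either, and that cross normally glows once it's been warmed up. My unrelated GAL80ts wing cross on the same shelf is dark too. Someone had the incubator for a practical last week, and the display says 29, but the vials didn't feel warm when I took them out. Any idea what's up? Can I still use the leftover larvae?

The incubator is probably running cold, whatever the display says, since two unrelated crosses failed to induce. The practical may have left the heating off, a timed programme running or the calibration changed.

Put a separate thermometer in a vial of water on that shelf and read it after an hour, ideally logging overnight too. Meanwhile, move a few larvae from each cross to a verified 29 to 30°C incubator or water bath. GFP by tomorrow confirms it. If they stay dark, check the microscope with a known GFP stock.

Yes, you can use leftovers that are still feeding and won't wander before your last time point. Check they're dark, restart the clock in prewarmed food and keep unshifted siblings. They may have been partly warmed, so use fresh larvae for final numbers.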